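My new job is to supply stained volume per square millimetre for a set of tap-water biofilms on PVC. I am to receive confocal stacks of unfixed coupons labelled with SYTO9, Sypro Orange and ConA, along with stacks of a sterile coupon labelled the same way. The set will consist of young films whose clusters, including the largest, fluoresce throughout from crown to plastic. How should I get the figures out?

What would make a voxel count misleading? I know that heavy growth on PVC, in one chloraminated supply at least, can show large clusters with dark centres, and that biovolume can then understate a rise in cells. With such clusters I would want a restaining check before interpreting volume. For a question about multiplication I would want counts and ATP.

Here, though, even the biggest clusters are bright all the way down, and stained volume is the very thing requested. There is no interior to fill and no reason to ask for stronger dye.

I do have to remove the signal from the plastic, because stained PVC glows by itself. The sterile coupon will show me which bottom slices to drop. After that I will threshold each channel consistently and count the positive voxels, taking each only once for the combined total. Multiplying by the volume of one voxel and dividing by field area gives the figure.

I will use ordinary voxel counting and head the column "stained volume per area".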